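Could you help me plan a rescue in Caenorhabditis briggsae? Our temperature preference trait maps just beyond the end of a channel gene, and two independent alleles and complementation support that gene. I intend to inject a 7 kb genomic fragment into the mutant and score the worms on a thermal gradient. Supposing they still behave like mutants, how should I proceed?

Keep the candidate, since rescuing DNA can extend far beyond a mapped interval. In C. elegans, two fosmids spanning 70 kb rescue exp-1 social behavior where neither works well alone, although the pair also adds dose and neighboring genes.

Check your locus by comparing one fosmid, carrying the untagged gene and interval, with a wider overlapping pair. Match gene dose, total DNA and marker, and score at least three independent lines each. If the single clone rescues, use it. If neither mixture does, rely on your genetics. If only the pair does, confirm that disrupting your gene abolishes rescue.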